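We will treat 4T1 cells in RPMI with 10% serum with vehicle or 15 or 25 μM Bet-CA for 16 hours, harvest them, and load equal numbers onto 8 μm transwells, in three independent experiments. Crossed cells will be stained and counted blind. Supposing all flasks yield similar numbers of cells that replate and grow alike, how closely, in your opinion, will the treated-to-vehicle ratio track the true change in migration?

The main thing to weigh in a transwell assay after drug treatment is whether fewer cells cross because they move less or because they are dying. Loading equal numbers does not settle that by itself, since a damaged cell can be counted at harvest and then fail to attach or die on the membrane. For toxicity to produce, say, a halving of crossed cells, roughly half of the treated cells would have to be lost or disabled during the assay.

Damage on that scale would show up as a lower yield after 16 hours or as poorer attachment and growth afterwards. Here the flasks yield similar numbers, and the cells replate and grow alike, which argues against both immediate and delayed killing. Equal growth also means that division during the assay contributes similarly to each group and cancels in the ratio.

The remaining design supports a direct comparison. Every insert starts with the same number of viable cells, blind counting guards against scoring bias, and three independent experiments will show the scatter. Calculate the ratio for each dose against the vehicle from the same experiment, then report the mean and spread of the three values.

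The ratio should therefore track the true change in migration closely, within ordinary transwell variability. A value of 0.5 at either dose would mean that Bet-CA pretreatment had roughly halved migration through the membrane.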